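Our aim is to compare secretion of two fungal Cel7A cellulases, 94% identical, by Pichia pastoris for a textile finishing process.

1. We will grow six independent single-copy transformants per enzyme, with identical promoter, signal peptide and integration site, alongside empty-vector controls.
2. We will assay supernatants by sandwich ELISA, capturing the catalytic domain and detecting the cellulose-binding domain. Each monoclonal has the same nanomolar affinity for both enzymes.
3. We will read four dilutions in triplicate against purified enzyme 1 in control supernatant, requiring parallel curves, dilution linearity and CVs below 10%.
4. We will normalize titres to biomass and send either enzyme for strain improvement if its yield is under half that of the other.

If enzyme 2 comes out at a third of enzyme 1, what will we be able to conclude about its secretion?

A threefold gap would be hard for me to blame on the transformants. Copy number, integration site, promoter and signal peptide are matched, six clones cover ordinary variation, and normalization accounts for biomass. The calibration is less secure. Reading enzyme 2 against enzyme 1 assumes that a nanogram of each gives the same signal in the complete sandwich. Has anything tested that? Equal affinities show that each antibody binds well on its own, but capture could alter the shape or exposure of the other domain, and it need not affect both enzymes alike. They differ at roughly thirty positions and may carry different sugars.

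Suppose enzyme 2 simply gave a third as much signal at every concentration. It would dilute linearly, run parallel to the standard and have excellent CVs, while being secreted just as well. I cannot say that this will happen, but the plan cannot distinguish it from poor secretion.

The result would therefore leave secretion unresolved. Before step 4, I would purify a little of each enzyme from Pichia, measure their concentrations by A280, and run both dilution series on one plate in control supernatant. Enzyme 2 should go for strain improvement only if it still yields under half as much when read against itself.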